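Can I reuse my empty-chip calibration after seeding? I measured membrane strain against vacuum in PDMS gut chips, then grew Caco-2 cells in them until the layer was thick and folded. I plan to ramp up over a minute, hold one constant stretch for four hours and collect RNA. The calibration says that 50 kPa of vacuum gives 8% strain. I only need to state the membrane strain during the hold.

Yes, use the calibration you have.

Cells can matter when the question is how quickly the membrane moves. A mature epithelium may add enough damping to make recoil take about half again as long, even though it adds hardly any stiffness. Someone interested in that motion, or in tissue integrity, would fit the decay after venting and compare its time constant with that of the stripped chip. Labs disagree on how reliably this effect appears, so they would need to verify it on their own device.

Your stretch stays constant for four hours. Damping resists only changing strain, so it contributes nothing once the membrane settles. The plateau depends on stiffness, and the ordinary comparison of modulus times thickness correctly says that PDMS dominates.

Set the vacuum to 50 kPa. As a routine check, photograph two membrane landmarks at rest and during the hold, and calculate (L − L₀)/L₀, where L₀ is their resting spacing. Watch the gauge for leaks, and report the strain with its variation across chips.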